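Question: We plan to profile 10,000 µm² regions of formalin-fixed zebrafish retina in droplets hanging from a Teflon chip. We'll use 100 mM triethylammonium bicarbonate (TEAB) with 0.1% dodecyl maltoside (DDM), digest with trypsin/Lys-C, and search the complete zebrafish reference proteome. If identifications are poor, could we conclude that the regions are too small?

Best answer: With fish, people often blame the database, but your reference proteome is adequate.

Look instead at the pairing of a conventional recipe with an unconventional vessel. An ingredient meant to stop material sticking helps only so far as material would stick, while any harm it does can remain. DDM is that ingredient, and a droplet barely touching Teflon probably loses little to adsorption. A low count could therefore reflect your buffer, and you would sacrifice spatial resolution by cutting larger pieces.

With fixed breast tumour in this format, identifications can be highest without DDM and fall as it rises. The mechanism is unknown and other labs' results are mixed, so for retina this is only a suspicion.

Before blaming size, try 13 µL droplets of plain 25 mM TEAB, a better starting strength than 100 mM. Compare them with the same buffer plus 0.1% DDM, using at least five matched regions each, and search the conditions separately. If detergent is limiting you, the plain droplets should yield more proteins from the same area.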